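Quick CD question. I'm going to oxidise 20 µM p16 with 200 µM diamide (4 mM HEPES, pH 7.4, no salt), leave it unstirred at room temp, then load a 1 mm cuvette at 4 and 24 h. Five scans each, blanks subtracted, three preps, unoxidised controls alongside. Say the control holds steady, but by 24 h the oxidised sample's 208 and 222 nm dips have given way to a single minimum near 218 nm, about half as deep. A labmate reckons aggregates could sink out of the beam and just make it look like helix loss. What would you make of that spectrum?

The useful distinction is between the size of your signal and its shape. Losing protein from the beam scales the whole spectrum down. If half settled and the rest stayed native, you would still see dips at 208 and 222 nm, each half as deep. Settling alone cannot replace them with one minimum at 218 nm.

It could still affect the depth. As rough estimates, a compact aggregate of 100 nm radius sinks about 0.03 mm per hour, and one of 1 µm radius about 3 mm per hour, with loose fibril networks sinking more slowly. Little should leave the beam during minutes of scanning, but large clumps could collect in the tube over 24 hours. Resuspend gently before loading, and compare the first and last scans.

Large particles can also scatter light and flatten the spectrum, suppressing 208 nm more than 222 nm. That is the more serious mimic, but it tends to leave a minimum at 222 nm or longer, whereas yours moves to 218 nm. You have only about 0.3 mg/ml protein in a 1 mm path, so distortion that severe is unlikely without obvious turbidity. The diamide and dilute HEPES should add only a few tenths of an absorbance unit in this region, well short of starving the detector, which the voltage trace will confirm.

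I would read the spectrum as a real, oxidation-dependent conversion from largely helical p16 to a β-rich form. The stable control argues against simple ageing, and a shallower band is expected because β-sheet gives a weaker signal per residue than helix. Your labmate's point means you shouldn't turn the halved depth into a percentage converted, but it doesn't explain the new shape. The result is consistent with amyloid, although showing that the material is fibrillar would take something like electron microscopy.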